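Why might cells incorporate less tracer when its competitor is removed? Fibroblasts fed labelled galactose reportedly make less labelled lipid when glucose is withdrawn, probably because glucose powers the synthesis. Forcing uptake by taking away the alternative also takes away whatever that alternative provided.

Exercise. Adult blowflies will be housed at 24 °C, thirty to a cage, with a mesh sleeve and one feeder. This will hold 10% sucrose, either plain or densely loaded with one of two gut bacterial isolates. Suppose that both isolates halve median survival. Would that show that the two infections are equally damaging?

Solution. These flies also have no alternative, so going without something may contribute to the outcome. The suspension stands where the tracer did, and clean water where the glucose did, though the resemblance is only one of design. Water restriction could make a mild isolate look as damaging as a severe one.

Equality is therefore unproven. In mosquitoes drinking only dense Serratia in sugar, restriction contributes unequally to death: separate water can add three days or so with wild type and around twelve with an attenuated mutant, for uncertain reasons. To check blowflies, supply every treatment with a separate feeder of sterile water, refreshed daily, and keep matched cages without one. Compare gut loads in both conditions, then test whether the water benefit differs between isolates.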